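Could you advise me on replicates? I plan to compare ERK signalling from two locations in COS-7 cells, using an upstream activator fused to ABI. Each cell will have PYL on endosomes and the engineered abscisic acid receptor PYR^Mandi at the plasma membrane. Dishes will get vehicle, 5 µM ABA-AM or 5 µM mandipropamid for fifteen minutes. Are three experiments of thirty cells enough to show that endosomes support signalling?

Before counting cells, look at what makes your treatments distinct: one component is trusted to have stopped doing its former job. Such suppression is often partial, and a strong input can turn the remainder into a real signal. In reaching experiments, people told to stop aiming deliberately probably still aim a little, and that contribution gets counted as unconscious learning.

Your counterpart is PYR^Mandi, which would bring some activator to the plasma membrane in the supposedly endosomal condition. Any ERK activity arising there would be assigned to endosomes. More replicates would only make that biased estimate more precise.

ABA-AM at 5 µM induces weak PYR^Mandi–ABI binding even when PYL is competing, probably because the mutated pocket still accepts it. Your mandipropamid arm has no detectable reverse leak.

Pilot 200 nM ABA-AM, where stray binding drops below 10%, and measure the activator at both sites. Since a kinase cascade could amplify even that much, also treat cells lacking the PYL anchor, which should show no ERK rise. Then set your replicate number from the variation between experiments at the dose that passes.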